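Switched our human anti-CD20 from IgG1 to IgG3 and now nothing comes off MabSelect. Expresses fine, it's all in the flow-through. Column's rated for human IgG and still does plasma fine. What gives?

Your column is fine, but most human IgG3 doesn't bind protein A, which is the MabSelect ligand. It has arginine at position 435 (EU numbering), where the other subclasses have a histidine needed for binding. Plasma still works because IgG3 is only a few percent of its IgG, so you never notice it running through.

Keep the flow-through and purify it on protein G, which binds all four human subclasses:

1. Filter it, check that the pH is about 7, and load onto protein G equilibrated in PBS. A 1 mL column at 0.5 to 1 mL/min is plenty for 10 mg.

2. Wash with about ten column volumes of PBS.

3. Elute with 0.1 M glycine pH 2.7 into tubes containing 1 M Tris pH 9, roughly 50 to 100 µL per mL. Check that this brings the fractions to neutral, as IgG3 is prone to aggregating in acid.

4. Exchange into your storage buffer promptly, then check by SEC and SDS-PAGE. Expect a heavy chain near 60 kDa and earlier SEC elution than IgG1 because of the long hinge. That hinge also clips easily, so keep the material cold and process it soon.

To confirm before committing the batch, mix 1 mL of flow-through with a little protein G resin and run the bound fraction on a gel. If your medium contains serum, protein G will collect bovine IgG too, so a human CH1 affinity resin is the better choice. Protein L is another fallback, but only for suitable kappa variable regions, and it also captures free light chain.

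If you'll be making this regularly and want to stay on MabSelect, the R435H substitution, found in some natural IgG3 allotypes, restores protein A binding. It also improves FcRn-mediated recycling and extends half-life, so stay with protein G if your aim is to compare typical IgG3 with IgG1. Changing the loading pH, salt or flow rate won't usefully rescue the current construct.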